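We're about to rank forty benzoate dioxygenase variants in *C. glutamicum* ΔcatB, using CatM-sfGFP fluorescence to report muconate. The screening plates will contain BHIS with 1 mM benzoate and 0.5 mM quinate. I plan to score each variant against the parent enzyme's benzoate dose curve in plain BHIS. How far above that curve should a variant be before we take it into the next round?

Fix the reference before choosing a cutoff. Just 0.1 mM quinate amplifies this strain's benzoate response, though it should give no signal alone, so unimproved variants could beat your curve.

Grow the parent in replicate with neither compound, each one and both. Calculate E = (F_both − F_quinate)/(F_benzoate − F_neither) from the fluorescence, which gives the apparent fold improvement due to quinate.

Remove that boost by screening in a qsuB deletion host. If the host must stay, first try recalibrating the parent with 0.5 mM quinate. Shortlist variants exceeding the matched parent beyond replicate scatter, and advance those with the most muconate by HPLC.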